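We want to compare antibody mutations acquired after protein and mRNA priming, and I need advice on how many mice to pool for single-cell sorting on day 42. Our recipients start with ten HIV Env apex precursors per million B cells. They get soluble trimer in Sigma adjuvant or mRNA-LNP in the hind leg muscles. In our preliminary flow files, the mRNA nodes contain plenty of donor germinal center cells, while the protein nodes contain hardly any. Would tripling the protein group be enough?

Donor cell yield reflects the delivery route as well as the immunogen. Apex trimer in Sigma adjuvant can leave rare precursors almost unrecruited after muscle injection, while an equal intraperitoneal dose sustains them in splenic germinal centers for weeks. Tripling your group could therefore still leave little to sequence.

Run an intraperitoneal pilot first, with a small intramuscular protein control, because the effect is known for only one trimer and adjuvant.

1. Blend 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes.
2. Deliver the 200 μL intraperitoneally, 24 hours after transfer. Leave the mRNA arm unchanged.
3. Examine protein-primed spleens on days 8 and 42, counting donor germinal center cells that bind antigen but not the epitope knockout.
4. If none appear, check specific serum IgG and an intraperitoneal control at roughly 100 precursors per million.
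5. Divide your target cell number by the recoverable day 42 yield per mouse to size the cohort.

Mutation differences will reflect each entire regimen, including route and tissue.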